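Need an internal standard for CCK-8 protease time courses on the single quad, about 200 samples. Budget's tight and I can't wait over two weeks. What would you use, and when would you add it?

I'd use caerulein and add it with the quench. It is a close, sulfated relative of CCK-8 with a distinct mass, it is widely stocked, and 1 mg is far more than you need. Added to the live reaction, it could be cleaved or compete for the enzyme.

Make one batch for all 200 samples and freeze it in aliquots in low-binding tubes. For a 10 µM reaction, mix each sample with an equal volume of about 5 µM caerulein in cold 40% acetonitrile with 1% formic acid, acidified on the day. For time zero, quench the enzyme before adding CCK-8. Plot the CCK-8 to standard area ratio relative to that sample.

Keep samples cold and the source gentle, because both peptides can shed sulfate, losing 80 Da. Negative mode helps if that is severe. Before the full set, check linearity and reinject a quenched sample after a night in the autosampler. Monitor CCK-8 plus 16 and 32 Da too, since oxidation of its two methionines can masquerade as cleavage. Those forms are still uncleaved, so add their areas to the CCK-8 area in each sample. A no-enzyme control may miss oxidation caused by the enzyme preparation.

If caerulein is unavailable, or your CCK-8 is unsulfated, leucine enkephalin is cheap and often already in an MS lab. It corrects injection variation well, though it tracks adsorption and suppression less closely. Avoid unsulfated CCK-8 as the standard for the sulfated form, because sulfate loss produces the same ion.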